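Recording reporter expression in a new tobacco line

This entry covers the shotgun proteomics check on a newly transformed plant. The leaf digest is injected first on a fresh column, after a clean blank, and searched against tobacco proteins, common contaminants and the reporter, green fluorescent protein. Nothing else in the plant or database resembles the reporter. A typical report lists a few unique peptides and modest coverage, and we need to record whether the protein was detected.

A hasty verdict of "absent" based on modest coverage would discard a sound identification. Sparse peptides are suspect when the target belongs to a family of similar proteins, because samples lacking its gene can still yield several, possibly from misassigned relatives or carryover. This reporter has no relatives in the plant, and no positive sample preceded it, so the ordinary rule applies.

1. Filter the search to a 1% false discovery rate, because this limits chance matches.
2. Require at least two distinct unique peptides with convincing fragment spectra, because a single match is more easily wrong.
3. Record the reporter as detected if it passes. Incomplete coverage is normal in a leaf digest, where abundant proteins take up much of the instrument's time.
4. Record a failure as "not confirmed", because weak expression can escape detection.
5. File the peptide list with the blank so that others can review the call. There is no need to plot coverage against abundance across plants, since there are no family members to tell apart.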